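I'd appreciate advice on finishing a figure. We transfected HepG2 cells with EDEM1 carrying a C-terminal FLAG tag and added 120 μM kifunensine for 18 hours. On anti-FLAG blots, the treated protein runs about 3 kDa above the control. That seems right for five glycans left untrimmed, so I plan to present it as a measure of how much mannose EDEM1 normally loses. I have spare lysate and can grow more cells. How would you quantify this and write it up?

First find out how much of the gap survives removal of the glycans. After prolonged kifunensine treatment, deglycosylated EDEM1 can still run above its control. EDEM1 loses its signal sequence slowly, leaving both soluble and membrane-anchored forms, and more of the uncleaved form could produce your shift. That sequence would add roughly 2–4 kDa, while five glycans keeping one to four mannoses at 162 Da each would add 0.8–3.2 kDa. Your 3 kDa fits either.

1. Keep using anti-FLAG, because a C-terminal tag detects both forms.
2. Denature both lysates and incubate each with and without PNGase F. Run all four samples on one gel with the digests next to each other. Check that extra enzyme or time lowers the bands no further.
3. Subtract the gap after digestion from the gap before it. This is your approximate glycan contribution. If the digested bands align, attribute the shift to N-glycans and stop here.
4. If a gap remains, prepare microsomes from both conditions. Hold them in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. A retained anchor predicts a greater share of EDEM1 in the treated pellet.
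5. Test a separate aliquot for solubility in 1% Triton X-100, since aggregates would pellet too.
6. Seek direct evidence of the signal sequence by N-terminal mass spectrometry.

For a surviving gap, write that mannose retention alone does not account for the slower migration. Offer delayed cleavage as a hypothesis until it is confirmed, because another modification is possible and mannose may be retained as well.

The evidence for this behavior is qualitative and limited to overexpressed EDEM1 under long, high-dose treatment. Repeat the digest before extending your conclusion to endogenous protein or short exposures.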